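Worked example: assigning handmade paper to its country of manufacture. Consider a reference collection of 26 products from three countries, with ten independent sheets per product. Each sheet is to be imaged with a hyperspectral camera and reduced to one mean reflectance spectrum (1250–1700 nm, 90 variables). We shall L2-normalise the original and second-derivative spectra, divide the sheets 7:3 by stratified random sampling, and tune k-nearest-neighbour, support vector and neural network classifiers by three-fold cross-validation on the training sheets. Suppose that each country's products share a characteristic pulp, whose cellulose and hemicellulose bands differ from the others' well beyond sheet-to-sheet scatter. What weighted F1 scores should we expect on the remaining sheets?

Your signal starts in the pulp, so let's follow it from there. Cooking and washing remove some hemicellulose, but you have stipulated that the band differences are clear in the finished sheets. The camera's range captures the relevant O–H and C–H absorptions. Absorbed water also contributes near 1450 nm, but humidity would have to shift spectra by about as much as the country differences to confuse them, which is unlikely with ordinary, consistent handling.

Averaging each image discards fibre texture and much pixel noise while keeping bulk composition. L2 normalisation removes overall brightness but preserves relative band shape. The second derivative removes offset and linear slope and amplifies noise, although little noise remains after averaging so many pixels. The pulp signature therefore reaches your classifiers largely intact.

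Could 90 variables produce a high score by chance? You have 260 sheets, with 182 for training and 78 for testing, and you are learning only three classes. The wavelengths are strongly correlated, so the effective dimensionality is much smaller than 90. Since tuning never sees the test sheets, overfitting would tend to lower their score, and luck cannot plausibly get nearly all 78 right.

The split does put sheets of the same product on both sides, so a model could recognise products and thereby recover their countries. That would matter if you claimed performance on unseen products, for which you would hold out whole products. Here you are asking about the remaining sheets, and the shared national pulp provides a real basis for separation anyway.

You should expect weighted F1 scores close to 1, roughly 0.95–1.00, for all three classifiers with either spectral treatment, and perfect scores would be unsurprising. Each misclassified sheet costs about 0.013, so small differences between methods will mean little.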